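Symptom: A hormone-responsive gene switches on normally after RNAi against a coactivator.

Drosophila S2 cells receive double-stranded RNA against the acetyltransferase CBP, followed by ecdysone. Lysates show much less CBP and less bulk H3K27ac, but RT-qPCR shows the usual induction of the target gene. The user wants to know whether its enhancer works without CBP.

Possible cause: The enhancer may still be recruiting CBP. A single element can draw enough enzyme from a pool that barely registers in lysate.

Check: Harvest chromatin before hormone and throughout induction, including late times, from CBP-depleted cells and cells treated identically with control RNA. Immunoprecipitate CBP, H3K27ac, and total H3, and include IgG. Amplify the enhancer and a distant region. Express signals as percent input and subtract IgG. At each time when control CBP clearly exceeds background, divide the knockdown value by the control value. Normalize H3K27ac to H3.

Because CBP adds this mark, effective depletion should keep both occupancy and local acetylation low. A delayed rise in both suggests residual activity.

Action: If CBP still binds, record that induction was unchanged at this depletion and leave the requirement open. Try a catalytic inhibitor or degron and check the enhancer again. Conclude that CBP is dispensable only if induction survives demonstrated local suppression. The evidence for this problem comes from one engineered DNA break, so let your time course show whether it affects your enhancer.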